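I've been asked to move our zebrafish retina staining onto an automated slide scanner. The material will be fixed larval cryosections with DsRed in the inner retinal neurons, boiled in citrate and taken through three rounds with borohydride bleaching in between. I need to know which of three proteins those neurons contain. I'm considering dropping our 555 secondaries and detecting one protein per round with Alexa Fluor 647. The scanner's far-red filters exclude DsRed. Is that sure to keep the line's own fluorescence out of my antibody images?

Yes, with these filters it is. The plan works however much DsRed remains, because I won't be collecting its light in my antibody channel.

Staying with 555 would be a gamble. Boiling in citrate quenches GFP, yet DsRed in fixed zebrafish retina can get through that and borohydride too. The scanner would record it along with the dye, and I could end up assigning all three proteins to neurons that contain none of them. I don't know whether DsRed is tougher or just more abundant, and the plan doesn't depend on the answer.

I still want to see what our line does, since other labs' results are mixed. I'll scan unstained sections, give them our retrieval (20 minutes, about 100°C, 10 mM sodium citrate, pH 6) and our bleach, and rescan them beside a treated non-transgenic sibling. Automatic exposure must be off, with the time fixed at what I'd use for staining. Only a fall to the sibling's level would free the red channel, and I'd have to look again for a new line, age, fixation or heating method.

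Each batch also needs a no-primary slide cut from the DsRed fish. I'll stain the faintest target first and save the most persistent label for round three.

Reusing far-red means I have to watch for dye carrying over. Between rounds I'll use 1–2 mg/ml lithium borohydride for 30 minutes under white light of at least 300 lux. That reduces Alexa Fluor 647 but may leave some, so I'll scan every channel before adding the next antibody. With no 555 secondaries, I won't need the extra 30 minutes in pH 6 citrate at 60°C that they can require.

I'll put all three targets in far-red and keep red for whatever cell marker the DsRed still provides.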